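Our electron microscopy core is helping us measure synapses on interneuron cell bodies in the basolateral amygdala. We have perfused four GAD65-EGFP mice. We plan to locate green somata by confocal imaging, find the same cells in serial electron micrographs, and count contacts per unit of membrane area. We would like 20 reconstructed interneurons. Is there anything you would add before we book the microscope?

Identify each soma before reconstructing it. This line picks out interneurons in cortex, but about a third of its basolateral amygdala cells seem to be principal neurons, so your synapse densities would mix two classes.

The evidence is slim, so stain spare sections from several mice for CaMKII and calculate p, the positive fraction of green cells. Map at least 20/(1 − p) candidates, initially 30. Classify each using GABA immunogold on neighboring ultrathin sections, supported by dendritic spine density. Analyze confirmed interneurons, keeping principal and uncertain cells separate.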